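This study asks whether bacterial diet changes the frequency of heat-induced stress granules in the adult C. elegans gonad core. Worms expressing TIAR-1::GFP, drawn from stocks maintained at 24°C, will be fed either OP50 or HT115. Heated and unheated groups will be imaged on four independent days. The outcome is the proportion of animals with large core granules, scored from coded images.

**Eligibility.** Only animals kept fed at 20°C from hatching, as verified by incubator records, will enter the comparison. Rearing at the stock temperature would push large core granules close to zero and could conceal a dietary effect. Neither oocyte granules nor hsp-16.2 induction will qualify a batch, because both persist after warm rearing. Briefly cooled animals are ineligible. Marker silencing will be handled by switching to a knock-in.

**Measurement.** Adults 18–20 hours beyond mid-L4 will receive three hours at 31°C and be imaged immediately. Cores will be graded as large, small or none, using cutoffs fixed from pilot animals reared at 20°C and omitting perinuclear P granules.

**Analysis.** We will calculate the difference between diets within each day and report its mean and confidence interval. The OP50 reference should be about 85% positive or higher when heated, and at most about 5% otherwise. A shortfall will prompt a review of rearing records and genotype. Because evidence for suppression is limited, a separate OP50 group reared at 24°C will check it locally.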